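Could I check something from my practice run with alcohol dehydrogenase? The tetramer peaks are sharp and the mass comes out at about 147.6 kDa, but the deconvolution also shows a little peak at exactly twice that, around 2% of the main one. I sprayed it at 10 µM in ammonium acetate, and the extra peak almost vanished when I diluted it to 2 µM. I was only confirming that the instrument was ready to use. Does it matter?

No, it doesn't matter, and the instrument sounds ready. Sharp peaks at about 147.6 kDa are what you want from the yeast alcohol dehydrogenase tetramer.

The small peak near 295 kDa is almost certainly two tetramers that landed in the same electrospray droplet and stuck together as it dried. A couple of percent is ordinary at 10 µM, and its near disappearance at 2 µM is just what you'd expect. Deconvolution can also produce a false peak at double the mass, but that would be unlikely to depend so much on concentration.

Go ahead with your samples, and save the 2 µM spectrum and tune file as a reference for future checks. If a real sample shows an unexpected oligomer, try the same dilution and a narrower emitter, since both reduce this chance pairing.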